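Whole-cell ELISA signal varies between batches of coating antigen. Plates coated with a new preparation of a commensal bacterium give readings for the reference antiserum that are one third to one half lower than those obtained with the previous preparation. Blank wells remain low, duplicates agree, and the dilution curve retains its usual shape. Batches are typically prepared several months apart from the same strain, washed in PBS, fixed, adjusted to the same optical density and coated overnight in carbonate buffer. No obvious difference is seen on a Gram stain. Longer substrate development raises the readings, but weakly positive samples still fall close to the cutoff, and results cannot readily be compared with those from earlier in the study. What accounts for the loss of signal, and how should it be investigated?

The likeliest cause is that the new batch carries less of the recognized surface antigen, through phase variation or differences in medium and harvest stage. Neither optical density nor Gram staining would reveal this. Next come differences in fixation or coating efficiency, followed by deterioration of the antiserum or conjugate.

First, titrate old and new antigen on one plate with fresh reagent aliquots. If both read low, suspect the reagents or plate lot. If only the new batch does, compare cell retention by crystal violet staining and examine both by immunofluorescence or flow cytometry, including unfixed cells. Distinct bright and negative populations suggest phase variation, which a colony immunoblot can confirm. Uniformly dim cells suggest growth conditions or, if unfixed cells are bright, overfixation. Normal staining with poor retention calls for coating in PBS or on poly-L-lysine.

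The lasting remedy is one lot large enough for the study, grown from early frozen stock or a strongly reactive colony, with standardized harvest and fixation, and stored in single-use aliquots.

Results should be expressed against a reference curve on every plate, with a weak positive control. Retesting 20 to 30 earlier sera will show whether a conversion between lots is valid. If it is not, samples near the cutoff need repeating on one lot, since longer development cannot restore discrimination.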